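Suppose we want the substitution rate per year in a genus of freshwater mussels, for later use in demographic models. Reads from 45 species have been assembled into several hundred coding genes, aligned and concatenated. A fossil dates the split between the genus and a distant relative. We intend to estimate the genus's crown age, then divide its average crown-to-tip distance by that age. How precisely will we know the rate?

Re-date the genus under alternative alignments and filters before dividing by anything. The need follows from how the age arises.

Reads become assemblies, assemblies become aligned columns, and columns yield depths in substitutions per site. Depth is rate multiplied by time. With crown depth d, calibrated node depth D and calibration age T, the crown age is therefore roughly T × d/D, and the rate roughly D/T.

Misaligning the distant relative can inflate D while barely touching d. The genus then looks younger and faster evolving, with its relationships intact. Every bootstrap replicate inherits that distortion.

So build two alignments, one codon-aware, and keep samples with at least 15%, 50% or 80% of genes, retaining those that define both nodes. For each version, re-estimate branch lengths, cross-validate treePL smoothing and date bootstraps with T unchanged. Calculate each version's rate, and carry the whole sensitivity range into the demographic models. Ages can move by tens of percent, but the evidence is too narrow to predict the size or direction for these mussels.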